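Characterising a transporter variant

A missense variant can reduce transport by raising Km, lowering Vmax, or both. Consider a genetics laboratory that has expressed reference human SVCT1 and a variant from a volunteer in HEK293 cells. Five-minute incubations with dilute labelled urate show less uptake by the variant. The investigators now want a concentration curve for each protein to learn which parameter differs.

These curves require millimolar urate, which dissolves poorly in neutral buffer. Use pH 10, where reference SVCT1 retains roughly full five-minute uptake despite dianion formation and possible alkaline stress. Because the evidence is limited and may not extend to variants, first compare each protein's mock-subtracted uptake of 10 µM urate at pH 7.4 and pH 10 (20 mM CAPS, sodium matched). If uptake agrees and cells stay intact, measure rates up to 1.5 mM and fit v = Vmax × S/(Km + S). The constants describe pH 10, and any Km near or above the top concentration remains uncertain.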